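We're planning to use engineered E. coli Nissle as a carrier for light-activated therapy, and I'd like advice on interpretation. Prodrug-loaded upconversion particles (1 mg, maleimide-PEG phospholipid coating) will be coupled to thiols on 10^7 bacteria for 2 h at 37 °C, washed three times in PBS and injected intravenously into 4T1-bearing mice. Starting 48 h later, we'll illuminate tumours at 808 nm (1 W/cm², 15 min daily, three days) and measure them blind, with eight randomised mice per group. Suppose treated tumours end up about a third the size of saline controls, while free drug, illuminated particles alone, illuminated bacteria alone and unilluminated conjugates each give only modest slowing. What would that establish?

It would establish that the illuminated conjugate substantially slows 4T1 growth and outperforms each tested component, with light needed for the full benefit, assuming the differences exceed the scatter between mice.

Maleimide adducts and lipid coatings can exchange in serum, but bacteria leave the circulation largely within minutes to hours, while thiol exchange generally takes many hours to days. Particles shed after arrival are already in the tumour. Extensive early loss would push the result towards illuminated bacteria alone, so it would tend to hide a benefit. To claim specifically that attachment produces the advantage, add an illuminated, uncoupled mixture. The efficacy conclusion stands as designed.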